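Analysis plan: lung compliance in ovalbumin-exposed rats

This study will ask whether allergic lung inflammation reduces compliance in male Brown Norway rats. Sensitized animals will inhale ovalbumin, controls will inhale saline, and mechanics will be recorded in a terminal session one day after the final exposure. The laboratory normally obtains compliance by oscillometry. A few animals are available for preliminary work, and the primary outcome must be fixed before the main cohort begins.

The choice of maneuver may determine whether a deficit is seen. In female BALB/c mice shortly after repeated house dust mite exposure, full-range pressure–volume loops from degassed lungs show about a third less compliance, although partial loops show little loss and oscillometry almost none. That advantage is not established for rats or ovalbumin, so a pilot will check it here.

A few control and exposed rats will first undergo the usual oscillometry. Under deep anesthesia, their lungs will then be degassed by oxygen absorption, which comes last because it is terminal. The pilot will try the maneuver used in mice, a ramp to 40 cmH₂O followed by deflation to −10 cmH₂O.

For each maneuver, the percentage deficit will be calculated as 100 × (control mean − exposed mean) / control mean. Raw values will not be pooled across maneuvers, since they represent different quantities, and every conclusion will specify its maneuver.

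If the full-range deficit is clearly larger, full-range compliance will be the primary outcome. Otherwise, the main study will proceed with oscillometry.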